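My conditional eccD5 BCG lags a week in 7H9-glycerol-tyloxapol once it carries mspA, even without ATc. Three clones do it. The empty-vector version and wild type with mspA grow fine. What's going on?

My best bet is the copper and zinc in 7H9. Either can inhibit conditional eccD5 M. tuberculosis carrying MspA, even without ATc, and BCG may well do the same. Leaky CRISPRi or a replacement promoter that misses the native level could leave ESX-5 slightly impaired, and MspA probably admits more metal than those cells can handle. Three clones and your healthy controls argue against a chance mutation or simple porin toxicity.

Less likely are sensitivity to tyloxapol or glycerol, or the combined burden of both constructs and their antibiotics, which MspA may admit more readily.

Make 7H9 from its ingredients, omitting both copper and zinc but keeping the iron, which should be tolerated. Inoculate washed log-phase cells at OD 0.05 into this, your usual medium and versions with copper or zinc sulfate added back at 1 mg/L. Compare strains within each medium, since even wild type may grow more slowly, and match antibiotics because kanamycin can bind copper. Plate the inoculum too, since fewer viable cells would look like a lag.

If the lag persists, try tyloxapol halved, glycerol replaced by 0.2% glucose, or antibiotics omitted. Measure eccD5 transcript without ATc against wild type and the empty-vector strain. If expression is low, use a weaker guide or a better-matched promoter. If a medium change removes the lag, adopt it for all strains. Failing that, express mspA from a weaker promoter on an integrating vector.

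Also passage the cultures that eventually grow and retest their ATc response. If the lag has gone, you may have selected suppressors or lost mspA function, so start experiments from early frozen stocks.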